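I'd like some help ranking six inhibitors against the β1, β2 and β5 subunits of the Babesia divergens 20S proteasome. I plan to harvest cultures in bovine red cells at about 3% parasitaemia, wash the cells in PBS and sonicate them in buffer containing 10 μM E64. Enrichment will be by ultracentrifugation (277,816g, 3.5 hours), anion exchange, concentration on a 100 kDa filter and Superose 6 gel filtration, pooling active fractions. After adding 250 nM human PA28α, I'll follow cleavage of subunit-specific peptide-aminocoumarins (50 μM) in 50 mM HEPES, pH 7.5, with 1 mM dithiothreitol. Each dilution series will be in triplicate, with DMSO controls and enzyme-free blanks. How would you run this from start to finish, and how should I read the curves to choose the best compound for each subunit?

The obvious reading is that the lowest IC50 against each substrate identifies the best inhibitor of that Babesia subunit. That requires the activity to be the parasite's. E64 and size selection deal with most ordinary proteases, but bovine red cells contain their own 20S proteasome, which copurifies, responds to PA28α and cleaves the same peptides. With about 32 uninfected cells per infected one, it could easily supply most of your signal. Neither blanks nor an epoxomicin control would expose it.

So lyse the red cells with saponin first, pellet the parasites and wash until the supernatant is colourless. Then sonicate and purify as planned. Process an equal quantity of uninfected cells alongside, and check the pooled fractions for bovine subunits by mass spectrometry.

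Use Z-LLE-AMC for β1, Boc-LRR-AMC for β2 and Suc-LLVY-AMC for β5. Preincubate about ten threefold inhibitor dilutions for a fixed time at constant DMSO, measure linear rates, subtract blanks and normalise to DMSO controls. Fit IC50s with confidence intervals, favouring low values with near-complete inhibition, and run bovine proteasome in parallel for selectivity.

As written, your protocol would rank the compounds against a mixture that may be mostly bovine, even if the curves look clean. The ranking applies to Babesia only once the host enzyme is removed and the uninfected preparation shows negligible activity.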